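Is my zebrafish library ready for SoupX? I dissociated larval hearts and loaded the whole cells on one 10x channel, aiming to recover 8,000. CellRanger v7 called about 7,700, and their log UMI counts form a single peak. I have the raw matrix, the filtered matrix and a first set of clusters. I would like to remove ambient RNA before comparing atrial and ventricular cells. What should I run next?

You can go straight to SoupX. Cell calls need attention first when CellRanger reports far more cells than you expected and the extras form a separate low-UMI peak. Those barcodes are probably empty droplets or damaged cells, and they can inflate the contamination estimate severalfold. Your calls match your loading and form one peak, so there is no reason to rerun with `--force-cells`.

Give SoupX both matrices and your clusters, run `autoEstCont`, and look at the estimate. Whole cells commonly give 0–10%. If yours is reasonable, run `adjustCounts` and start your comparison.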